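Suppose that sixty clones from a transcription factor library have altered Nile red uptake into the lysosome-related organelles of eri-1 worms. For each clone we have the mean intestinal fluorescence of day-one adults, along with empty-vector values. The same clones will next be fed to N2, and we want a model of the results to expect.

Define each strain's effect as E = log2(knockdown signal / its empty-vector signal). Let g and n be the fractional depletion in gut and neurons, and suppose for illustration that their contributions add:

E = G(g) + N(n).

If both responses were linear and N2 scaled both depletions by one factor k between zero and one, then E(N2) = kE(eri-1). Effects would shrink, and noise would flip only those near zero.

However, wild-type neurons largely resist feeding RNAi, leaving E(N2) ≈ G(g). A dominant, opposing neuronal term in eri-1 therefore produces a reversal. Even without that term, G might change sign between partial and severe depletion. Neither route requires a small effect.

We should thus predict many weakened hits plus a few opposite ones. Measure both strains together, test two-sided, and independently repeat hits whose confidence intervals lie on opposite sides of zero.

Both routes are hypotheses, but they suggest checks. Diluting the RNAi bacteria with empty-vector bacteria reduces depletion in eri-1, so recovering the N2 sign favors depth. Otherwise, separate G from N using gut-restricted and neuronal knockdown.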